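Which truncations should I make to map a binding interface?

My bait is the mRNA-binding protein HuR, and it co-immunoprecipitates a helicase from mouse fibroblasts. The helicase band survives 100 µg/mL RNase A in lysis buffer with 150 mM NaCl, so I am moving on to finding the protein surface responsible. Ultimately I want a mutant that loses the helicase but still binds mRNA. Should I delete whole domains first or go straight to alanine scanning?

Hold off on cloning, because there may be no interface. Tightly packed mRNA-protein particles can shelter bridging RNA at 150 mM NaCl, although how often is unknown. Your deletions might merely map RNA binding.

Repeat your digest at 150, 450 and 600 mM NaCl, each with a no-RNase control. Divide treated helicase/HuR by control helicase/HuR at each concentration, favoring the highest where the control retains helicase. A drop appearing only at high salt points to hidden RNA, whereas loss from salt alone settles nothing. If the ratio stays near one throughout, mapping becomes reasonable.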